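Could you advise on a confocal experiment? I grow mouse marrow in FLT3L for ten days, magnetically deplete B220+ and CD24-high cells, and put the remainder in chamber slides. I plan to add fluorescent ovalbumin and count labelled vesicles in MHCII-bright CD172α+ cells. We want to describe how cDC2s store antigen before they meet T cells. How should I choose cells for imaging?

Establish their identity before they go on the slide. Your depletion leaves CD115+ CX3CR1+ DC-lineage precursors, which are also MHCII-bright and CD172α+. They load heavily with antigen despite being poor at priming, so your most striking images would probably show the wrong cells.

Replace the magnetic step with a fluorescence sort, keeping the suspension chilled to protect CD115. Within live, single CD11c+ B220− MHCII-high CD24-low CD172α+ events, collect CD115− CX3CR1− cells as cDC2s, using fluorescence-minus-one controls to place the cutoffs. Divide these into immature CD83− and mature CD83+ fractions. Give the double-positive cells their own chamber.

Offer each fraction ovalbumin for an hour at 37°C, with a matched 4°C control. Choose fields without viewing the antigen channel, and keep acquisition settings identical. Expect fairly faint cDC2s. Spare cells should form clusters with dendrites overnight.

Precursors can account for roughly half the conventional gate, but that estimate comes from a single laboratory's C57BL/6 cultures, so save your sort frequencies and report them with the images.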